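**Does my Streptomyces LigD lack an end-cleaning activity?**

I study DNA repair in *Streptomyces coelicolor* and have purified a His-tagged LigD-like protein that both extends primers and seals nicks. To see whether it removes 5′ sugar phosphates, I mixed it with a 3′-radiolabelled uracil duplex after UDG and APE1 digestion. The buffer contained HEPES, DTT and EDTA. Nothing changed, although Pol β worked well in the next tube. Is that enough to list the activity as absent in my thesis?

**Best answer**

Get the one-nucleotide gap filled, then measure again. Replace the EDTA with about 0.6 mM MnCl₂ and prepare three tubes: one without nucleotide, one with 10 µM of the dNTP specified by the template, and one with 10 µM of the corresponding NTP.

*Bacillus subtilis* LigD shows essentially no 5′-deoxyribose phosphate (dRP) release at an open gap, apparently because the upstream end must meet the downstream duplex. Your buffer prevents the necessary synthesis. Pol β needs none, so its success cannot validate your negative. Evidence for this requirement is limited to endpoint gels on one enzyme, and yours may differ. Finish the comparison as follows.

1. Make a substrate with no gap. Cover all the template bases with two abutting strands, the downstream one bearing a 3′ label and one surplus, unpaired, 5′-phosphorylated deoxyuridine. Digest with UDG only.
2. Test that DNA without nucleotides, both with and without manganese. This is where you can fairly ask whether release needs metal.
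3. For both substrates, try 60 nM enzyme on 0.5–1 nM DNA at 30°C for 30 minutes. Chill, reduce with 100 mM fresh NaBH₄, and load a 20% urea gel.
4. Add together the 5′-phosphate, adenylated and ligated signals, then divide by that sum plus the surviving dRP signal. Pre-adenylated ligase can make the latter two products without ATP. Use matched protein-free tubes to correct for uncut DNA and spontaneous release.
5. Expose unreduced ligation product to alkali. Properly repaired DNA survives, while DNA sealed onto dRP breaks.
6. Trap the covalent intermediate with borohydride under working conditions. Cleaving the His tag should shift it if it belongs to your protein. Inactivating the ligase site is no substitute, because lyase activity can persist.

If both substrates stay negative, report the activity as undetected under those conditions.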